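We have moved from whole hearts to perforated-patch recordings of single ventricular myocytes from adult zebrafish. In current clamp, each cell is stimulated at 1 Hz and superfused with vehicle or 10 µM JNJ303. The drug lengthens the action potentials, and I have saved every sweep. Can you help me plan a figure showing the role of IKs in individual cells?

Hold off on the IKs label. Isolated cells still carry zebrafish Kv7.1, and JNJ303 scarcely inhibits the fish's IKs channel at this dose, so another target is likely.

Plot each cell's time from 25% to 80% repolarization (APD80 − APD25) beside time-matched vehicle cells. IKs inhibition should increase it. Next, give 10 µM E4031 for 30 minutes to remove IKr and, in cells that stabilize, add JNJ303 without washout. IKs inhibition should now cause greater prolongation. If neither happens, caption the figure as prolongation that cannot be attributed to IKs.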